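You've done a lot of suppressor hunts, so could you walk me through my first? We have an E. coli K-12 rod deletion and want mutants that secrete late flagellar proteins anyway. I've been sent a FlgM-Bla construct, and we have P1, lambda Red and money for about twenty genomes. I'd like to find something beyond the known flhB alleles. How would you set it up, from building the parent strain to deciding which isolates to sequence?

I haven't done bench work myself, but I'd design this to remove known classes before buying genomes. Use Red and P1 to put a single copy of FlgM-Bla into a motile background carrying your rod deletion, which should be nonpolar. Premature switching then delivers Bla to the periplasm. An inducible promoter separates reporter expression from flagellar regulation. Delete flk, which blocks premature switching, and express a second flhB copy to mask the known recessive alleles.

Expect two main classes, though this rests on Salmonella and E. coli may differ. Perhaps half will be secY (prl) mutants, which export the unchanged reporter through Sec. The interesting ones have partly defective pores (fliQ, fliP, fliR), which probably slow FliK enough to trigger switching without a rod.

Make an export-dead control, such as a fliP deletion. Titrate ampicillin from about 5 to 100 µg/mL on the induced parent, then select at twice the concentration that clears the lawn. Plate about 10^9 cells from each of 40 independent cultures at 30 °C, replica plating to remove background and picking over three days. If nothing appears, scale up or use mild UV.

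Purify and freeze a large and a small colony per culture. Keep those whose resistance needs inducer and disappears when you delete fliP, which excludes Sec mutants. Sanger sequence flhB and fliPQR and set known alleles and repeats aside, then test the rest for P1 linkage to markers near the flh, fli and flg clusters. If one recessive allele keeps recurring, duplicate that gene too and reselect.

Spend one genome on the parent and about fifteen on independent isolates spanning the linkage groups, including unlinked ones only if they need fliP. Save the remainder for a second round. Finally, rebuild each candidate and confirm periplasmic export of another late substrate. Deleting fliK should block it in pore mutants.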